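Sample preparation sorts molecules by their properties, and your analyte may be sorted into the waste. Our lipid users risk this when they defat extracts with hexane. Phospholipids stay in the aqueous methanol beneath, but ceramides divide between the layers and read low. Analysing both layers shows where each class has gone.

The question also arises when planning a submission like this one.

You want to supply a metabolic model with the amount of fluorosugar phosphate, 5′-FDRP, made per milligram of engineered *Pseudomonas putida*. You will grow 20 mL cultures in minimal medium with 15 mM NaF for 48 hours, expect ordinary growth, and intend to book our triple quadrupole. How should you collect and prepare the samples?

You need a total, so any fraction you choose to omit could bias it downward. Cells and medium are your two layers. Keeping only cells, as is customary for phosphorylated metabolites, would give your model far too little flux through the pathway.

In these cultures the bulk of the 5′-FDRP is extracellular, with barely any in cell extracts. Ordinary growth coexists with fluoride-associated membrane damage, and leakage, export or both may explain the distribution. You cannot fix it by adjusting a solvent, because it arises before harvest.

Send us the supernatant as your principal sample, with blank medium for submicromolar calibration. Include the wash and pellet separately, plus a pellet spiked before extraction. We will correct each amount for recovery, sum them, and divide by the dry cell weight you supply.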